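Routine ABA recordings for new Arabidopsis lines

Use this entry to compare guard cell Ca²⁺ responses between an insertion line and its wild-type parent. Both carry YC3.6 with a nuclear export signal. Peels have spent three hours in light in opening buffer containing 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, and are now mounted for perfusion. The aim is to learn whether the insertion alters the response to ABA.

Baselines are normally taken in opening buffer, which has a drawback for nuclear recordings with NLS-R-GECO1: its calcium can itself trigger fluctuations. These lines report from the cytoplasm through YC3.6, for which full opening buffer is an established baseline. Follow the normal procedure.

1. Perfuse with complete opening buffer, so that cells remain in the solution they have adjusted to.
2. Collect five minutes of donor and acceptor images, giving each cell its own reference.
3. Switch to 20 µM ABA in that buffer and record for 45 minutes. Keeping the salts constant isolates the hormone's effect.
4. Give separate peels vehicle alone, to reveal spontaneous activity and switching artifacts.
5. Subtract image background and divide acceptor by donor emission, because YC3.6 reports calcium as a ratio.
6. Compare changes from baseline between genotypes, each against its vehicle control, so that resting differences are not mistaken for responses.

Whether sensor or compartment explains the different buffer requirements is unknown. If you later change either, compare baselines with and without CaCl₂.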